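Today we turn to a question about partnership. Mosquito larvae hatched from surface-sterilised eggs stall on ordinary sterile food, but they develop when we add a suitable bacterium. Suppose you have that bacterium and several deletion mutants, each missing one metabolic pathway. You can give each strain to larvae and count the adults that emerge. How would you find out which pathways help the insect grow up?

The decision that matters most is how many cells you add. The customary 10⁸ CFU/mL, grown in rich broth, probably amounts to a meal. Even bacteria that cannot divide can slowly carry many larvae to adulthood at that density. A mutant can therefore look normal however often you repeat the experiment. Start with few cells, and they must build their biomass from the larval diet.

First, wash each mutant and its isogenic parent, and set up both at about 10³ and 10⁸ CFU/mL in one experiment. Confirm the doses by plating, keep food equal, and include uninoculated wells.

Second, make sure the parent reliably supports development at the low dose. If it fails, work upwards to the lowest dose that succeeds.

Third, house sterile first instars singly and score them daily for 14 days, separating adults, stalled larvae and deaths. Five independent replicates are a reasonable start.

Fourth, count viable bacteria in the water over time and in fourth instars, especially at the low dose.

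Fifth, fit a binomial mixed model, adult ~ strain * dose + (1 | replicate). Compare each mutant with its parent within each dose, correcting for multiple comparisons.

Now read the outcomes together. Fewer adults despite normal bacterial counts point to a metabolic contribution, and recovery at the high dose indicates masking. Fewer adults with fewer bacteria may just mean poor growth or colonisation. Confirm each hit by restoring the gene. Call a pathway dispensable only when the low-dose confidence interval excludes a meaningful loss, and name the dose and diet.

Remember that the evidence is narrow, covering fatty acid degradation in E. coli with Aedes aegypti on fish food. The mechanism is inferred and the threshold dose is unknown, so for other pathways your two-dose comparison is the check.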